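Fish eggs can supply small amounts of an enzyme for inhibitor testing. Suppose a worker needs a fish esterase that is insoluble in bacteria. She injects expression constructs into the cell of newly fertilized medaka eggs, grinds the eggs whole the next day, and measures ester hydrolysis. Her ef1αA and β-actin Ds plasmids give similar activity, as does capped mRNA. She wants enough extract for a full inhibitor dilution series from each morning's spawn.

She should move the ef1αA plasmid to the yolk. Cytoplasmic injection is customary because little material passes from medaka yolk into the embryo, but an extract of whole eggs also recovers protein made outside the embryo.

The similarity of her constructs holds only in the cytoplasm. In yolk, ef1αA gives about 3.5 times as much activity, whereas β-actin loses some and mRNA gains little. Survival falls from roughly four fifths to two thirds, leaving about a threefold gain per egg injected.

Deliver 2–4 nL of 10 ng/µL ef1αA Ds plasmid with 100 ng/µL Ac transposase mRNA into the yolk at the one-cell stage, using a quarter more eggs than usual. After one day at 28°C, homogenize 40 eggs, yolk included, in 50 µL of buffer. Assay the cleared supernatant beside extract from uninjected eggs, which reveals native esterase activity.

The evidence for the size of the gain is narrow. Before committing to the inhibitor series, she should compare both sites by esterase activity per unit of total protein.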